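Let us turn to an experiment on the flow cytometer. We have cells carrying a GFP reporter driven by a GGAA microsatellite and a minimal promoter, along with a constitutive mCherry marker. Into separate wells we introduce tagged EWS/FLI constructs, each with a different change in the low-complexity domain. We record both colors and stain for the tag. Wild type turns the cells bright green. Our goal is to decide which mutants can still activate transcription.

You may be tempted to call every dark well a dead mutant. But the cytometer, like a luminometer, only reports on the DNA you gave it. A mutant can do almost nothing at an isolated repeat and still match wild type at the native promoter containing that repeat. Counting more cells will not supply the missing context. Neighboring factors may help a weakened domain, although that is unproven.

So begin with two reporters. In one, about 1.6 kb of native NR0B1 promoter, including the microsatellite and transcription start site, drives otherwise promoterless GFP. In the other, the identical repeat allele sits before a basal promoter. Make a repeat-free version of each as well.

Now put every mutant through both designs from the first day. If you follow up only the green wells, you lose precisely the mutants we are worried about. Include wild type, empty vector and an EWS-domain deletion, and use the tag to compare similar protein levels.

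For each reporter, take GFP over mCherry and divide by that ratio for empty vector. Call this F. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Variation among replicate deletion wells gives you the inactive range. Do not average the reporters, because their disagreement is what you need to see.

A mutant that works on both is active. If it works on one, it is context-dependent. If it fails both, it is inactive in these assays. Say that it acts through the microsatellite only if removing the repeat reduces induction.

Does a bright native reporter mean normal function? No, endogenous activity may still be partial. Take representatives of every class, dark ones included, deplete endogenous EWS/FLI in sarcoma cells, rescue, and sequence the RNA. Compare how many targets respond, how far and in which direction against wild-type rescue, which is itself incomplete. Test transformation separately.

The evidence for this mismatch is limited to one mutant and one promoter, so let your paired reporters tell you how often it occurs.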